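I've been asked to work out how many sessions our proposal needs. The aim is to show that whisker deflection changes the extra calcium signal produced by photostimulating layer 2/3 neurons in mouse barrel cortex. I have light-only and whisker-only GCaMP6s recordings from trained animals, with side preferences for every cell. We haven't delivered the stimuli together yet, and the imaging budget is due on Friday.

My effect is D = P + S − C, the light response plus the sensory response minus the combined response. I can't assign it to every target. Well-driven, contralateral-preferring cells should sum almost linearly, so choosing our best whisker responders would leave me chasing an effect near zero. The shortfall of roughly 0.1 ΔF/F belongs to untuned and ipsilateral-preferring cells. I'll size the test for them and analyse driven cells separately.

For 80% power at a two-sided 5% level, I need approximately n = 7.85 × (SD/D)² independent target groups. Assuming an SD of 0.11 and D of 0.1 gives ten, plus a few for a t-test. Halving D raises that to about forty. Groups from one mouse aren't fully independent, so I must allow for that when converting to sessions.

Showing that the classes differ will take more, especially as only about one cell in seven prefers the contralateral side.

These starting values are weakly established. I'll budget for a pilot interleaving light, touch, combined and blank trials, then recalculate.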